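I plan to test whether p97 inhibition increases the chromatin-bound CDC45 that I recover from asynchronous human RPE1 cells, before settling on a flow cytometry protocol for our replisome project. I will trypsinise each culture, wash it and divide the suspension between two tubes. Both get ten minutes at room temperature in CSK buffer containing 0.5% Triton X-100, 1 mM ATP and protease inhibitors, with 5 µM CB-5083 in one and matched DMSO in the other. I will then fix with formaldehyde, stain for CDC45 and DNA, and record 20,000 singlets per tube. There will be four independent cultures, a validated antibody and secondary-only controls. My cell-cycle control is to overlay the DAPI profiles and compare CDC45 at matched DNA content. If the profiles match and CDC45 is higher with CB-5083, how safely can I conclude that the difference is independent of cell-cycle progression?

The cells first meet CB-5083 in 0.5% Triton, after I have split a single suspension. Both tubes therefore start with the same cell-cycle distribution, and progression could only explain a difference if it continued unequally during extraction.

There is very little room for that. Ten minutes is about 2% of an eight-hour S phase even in intact cells at 37°C. Mine will be at room temperature and should be permeable within the first minute. A million cells contain a few microlitres, so half a millilitre of CSK would dilute their dNTPs and soluble replication factors a hundredfold or more. The added ATP could support enzymes remaining on chromatin, but it cannot sustain DNA synthesis or carry cells into S phase.

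Matching DAPI profiles would be weaker reassurance after hours of treatment in culture, because cells with the same DNA content can carry different numbers of active forks. Here there is no period of growth in drug during which that difference could develop. Unequal recovery of nuclei is conceivable, but a loss large enough to shift the population should show in the overlay, and comparing at matched DNA content limits its effect. If roughly a quarter of the cells are in S phase, I will have about 5,000 per tube, which is plenty for that comparison. The four paired cultures will show whether the difference exceeds ordinary handling variation.

Dilution will also remove much of the soluble p97 and its cofactors, so there may be little unloading left to inhibit. I would not be surprised by a small effect or none, but that would not undermine a positive result. The same goes for competition between ATP and CB-5083, which could only weaken the inhibition.

I can be very confident that a reproducible increase is independent of cell-cycle progression, and I would read it as better retention of CDC45 during extraction. That is what I need to know to choose a buffer, so I will run the experiment as planned.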